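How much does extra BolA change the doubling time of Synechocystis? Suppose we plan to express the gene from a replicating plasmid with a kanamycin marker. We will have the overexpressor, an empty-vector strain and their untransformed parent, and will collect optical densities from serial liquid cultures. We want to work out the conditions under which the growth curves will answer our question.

Density roughly tracks intact biomass, N. With division rate g and lysis rate d, dN/dt = (g − d)N. The slope of ln N therefore gives g − d, and ln 2 divided by that slope reflects division alone only when lysis is negligible.

We usually assume that a resistance marker ensures this under selection. Yet Fremyella diplosiphon carrying an apcA-driven bolA plasmid lyses at kanamycin doses that empty-vector wild type tolerates. Whether Synechocystis does likewise is unsettled, so we must check whether d depends on dose. Lysis can emerge late, so we must also follow successive passages.

Call the usual dose C. Subculture all three strains several times at C, C/2, C/4, C/8, C/16 and C/32. Pellet samples at each transfer, looking for blue supernatant, and finish with an immunoblot against the vector control. Overexpressor lysis where that control grows implicates the dose without explaining why.

If health and overexpression persist at C, measure there. Otherwise, choose a lower dose that preserves both and suppresses the parent. If none qualifies, measure at a tolerated dose and track plasmid retention.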